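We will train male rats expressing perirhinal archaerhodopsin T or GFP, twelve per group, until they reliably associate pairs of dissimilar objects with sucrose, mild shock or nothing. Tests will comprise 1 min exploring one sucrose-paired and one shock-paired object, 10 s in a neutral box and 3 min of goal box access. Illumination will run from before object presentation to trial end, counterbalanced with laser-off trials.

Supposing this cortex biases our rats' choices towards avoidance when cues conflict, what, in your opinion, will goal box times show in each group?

If this experiment misled you despite clean controls, the likeliest hidden step would be object exploration. Inhibition starts before the objects appear, so a rat that failed to register the shock object might approach more without any change in how it resolves conflict. Neither GFP nor laser-off trials would reveal that.

However, it would take a substantial recognition failure, and your objects are dissimilar, well learned, explored for a minute and remembered for only 10 seconds. Perirhinal disruption mainly impairs discrimination of overlapping features and memory over longer delays. It should also blur the sucrose cue along with the shock cue. I think this explanation is unlikely, and preserved responses to the original pairs under illumination would check it. Heating or distraction by the light would show up in your GFP group.

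I would expect archaerhodopsin rats to spend longer in the goal box with the laser on than off, because inhibition removes a bias towards avoidance. GFP rats should show similar times in both conditions, close to the archaerhodopsin laser-off value, giving a group-by-laser interaction.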